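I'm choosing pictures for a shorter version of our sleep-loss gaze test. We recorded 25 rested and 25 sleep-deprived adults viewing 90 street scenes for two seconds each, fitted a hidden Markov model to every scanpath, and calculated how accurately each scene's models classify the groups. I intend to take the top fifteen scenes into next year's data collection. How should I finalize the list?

First check that there is a signal to rank. These fits start randomly, and changing the seed can reorder your scenes and even erase overall significance. Permuting labels on your existing fits cannot expose that. Fix at least ten seeds in advance, and repeat all fitting, cross-validation and about 2,000 participant-level shuffles under each, confirming that shuffled accuracy sits near 50%. Report every run. Never keep each scene's best seed, which makes noise look useful. If significance varies between seeds, the effect is fragile, and any shortlist remains exploratory until tested on new people.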